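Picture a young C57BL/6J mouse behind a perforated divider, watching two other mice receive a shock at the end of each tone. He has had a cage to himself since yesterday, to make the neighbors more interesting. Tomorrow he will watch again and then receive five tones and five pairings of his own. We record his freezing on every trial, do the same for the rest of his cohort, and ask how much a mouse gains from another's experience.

A quick reading could underestimate that gain, because we would blame modest freezing on a poor capacity for social learning. Yet in this strain, living alone from only 24 hours before observation reduces freezing, chiefly during the observer's own conditioning. Nobody knows why. An appetite for company evidently does not guarantee better learning.

So leave him with about three familiar companions for two to four weeks beforehand, and send him home to them between sessions. Prime him with one unsignaled shock, let him watch on both days, and hold him alone for only about 15 minutes before testing. His controls get the same housing and priming, but their demonstrators only hear tones. Add an unpaired group to catch the effects of distress alone.

Now divide immobile time by scored time and multiply by 100. The first six trials reflect socially acquired fear, since the sixth is scored before its shock. The last four reflect direct learning.

This advice rests on limited evidence, and isolation might impair conditioning generally. You could find out by testing observers and controls under both housing conditions.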